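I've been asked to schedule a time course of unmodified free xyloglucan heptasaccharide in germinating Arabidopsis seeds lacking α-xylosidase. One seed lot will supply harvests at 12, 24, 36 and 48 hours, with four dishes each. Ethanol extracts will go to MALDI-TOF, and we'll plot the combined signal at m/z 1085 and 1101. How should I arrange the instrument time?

Differences between seed lots are the obvious concern, but all sixteen dishes share one. What holds my attention is that a mass window is standing in for a compound. A window collects everything that fits, and we tend to call the contents by one name. Plasmid counts go wrong this way when an opened circle and a similarly sized linear DNA settle into one gel band.

My window at 1101 admits both the unmodified potassium adduct and the oxidized sodium adduct. The curve could run too high, and might even stay level while the unmodified sugar was being replaced.

Oxidation can be considerable in this material, so I can't build the schedule around potassium. I'll book high-resolution negative-mode LC-MS/MS first, for an early and a late extract. I'll trace 1061.341 and 1077.336, and test the heavier ion for the 136 Da loss that replaces 120 when the reducing end carries extra oxygen. Then I'll reserve LC-MS time for all sixteen and plot each form separately, using sucrose as the reference only if it holds steady through germination.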